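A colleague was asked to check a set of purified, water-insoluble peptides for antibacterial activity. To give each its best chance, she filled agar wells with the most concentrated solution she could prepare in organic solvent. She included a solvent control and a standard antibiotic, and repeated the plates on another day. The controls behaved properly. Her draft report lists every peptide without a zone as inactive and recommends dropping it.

The plates support only the statement that these peptides gave no zone at that loading. It is tempting to reason that excess material would simply saturate the solution and hold the zone at its maximum. In practice, a hydrophobic peptide can inhibit at a modest dose and leave the lawn untouched at ten times as much. Neither her controls nor repeating the same dose would reveal this. The behavior is unexplained and sparsely documented, so her negatives may be real, but she needs dilutions to find out.

She should retest at 0.05, 0.5, 5, 50 and 100 µg in a fixed solvent volume, noting each concentration. Wherever clearing appears, she should add twofold steps in both directions, especially toward the first blank above it. She should then plate the original loading beside an active dilution of that stock. If only the dilution works, spoiled material and an unresponsive lawn are ruled out.

The revised report should show all doses, including blanks, and give each hit's lowest active, best and highest active dose.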